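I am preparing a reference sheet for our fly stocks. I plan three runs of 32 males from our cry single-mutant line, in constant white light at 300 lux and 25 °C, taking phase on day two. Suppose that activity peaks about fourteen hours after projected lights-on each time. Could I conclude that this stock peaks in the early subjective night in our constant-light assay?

You would be describing a strain from one setting of an input that it senses. That goes wrong when the trait varies with the setting, so that a response to the apparatus is recorded as a property of the animal. Flies lacking both CRY and PDF are such a case. For unknown reasons, they can appear delayed under dim light and advanced under bright light, and must be compared at several intensities.

That sensitivity comes with the loss of PDF signaling, though, and your line lacks only CRY. Such flies barely change phase from about 30 to 1,000 lux, and your setting lies comfortably within that range.

Yes, the conclusion would be sound. Carry out the three runs at 300 lux, and enter the circular mean and its spread on the sheet with your usual methods.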